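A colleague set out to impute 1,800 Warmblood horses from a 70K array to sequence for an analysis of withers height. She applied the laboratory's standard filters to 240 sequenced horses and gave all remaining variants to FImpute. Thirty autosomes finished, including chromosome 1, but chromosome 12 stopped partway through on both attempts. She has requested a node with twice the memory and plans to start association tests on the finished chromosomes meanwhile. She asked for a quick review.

The largest chromosome finished while a much smaller one failed twice, which makes a simple memory shortage unlikely. FImpute can abort over a few megabases that hold an excess of sequence variants and very few array markers. Such blocks probably reflect duplications, assembly faults or extreme polymorphism, and their variants can pass standard filters. She should look for one before changing nodes.

1. She should tabulate sequence variants and array markers in adjacent 1-Mb windows on every autosome. Windows well below their chromosome's median marker count deserve a flag, especially if variants are well above the median. This takes judgement, since no threshold has been validated and positions known from other species do not transfer.

2. She should remove the most extreme block on chromosome 12 from the reference, targets and map, renumber the indices, and rerun on the same node. Completion would support the diagnosis. The paper must then describe that interval as untested.

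3. She should retain the flags on the other thirty chromosomes. A finished job can still contain stretches where the array could not resolve haplotypes, and these barely move a chromosome's average accuracy.

4. Before testing height, she should divide the sequenced Warmbloods into five sets and impute each from array markers alone, with that set absent from the reference. A plot of mean true-versus-imputed correlation per window will show where accuracy is below about 0.7 and associations are doubtful.

5. If computing time allows, she could phase with Eagle and impute with Minimac3. That route may finish where FImpute stops, although the difficult block will probably remain inaccurate. An R² filter above 0.4 is a starting point, to be calibrated against cross-validated accuracy in R² bins. It can remove over half of missense variants, so she should examine rejected candidates near any height peak.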